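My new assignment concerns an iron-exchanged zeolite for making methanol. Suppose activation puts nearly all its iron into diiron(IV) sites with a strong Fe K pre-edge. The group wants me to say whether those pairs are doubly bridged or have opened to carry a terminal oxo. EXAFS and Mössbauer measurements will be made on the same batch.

Strong intensity will tell me only that at least one iron is far from centrosymmetric. In methane monooxygenase calculations, a lopsided closed core bearing terminal hydroxide is as intense as open ones. The size of that effect isn't established for zeolites, so I must calculate it here.

I'll model symmetric closed, lopsided closed and open sites in the framework, including that hydroxide version, and calibrate them identically. My choice will be the site that best reproduces pre-edge, iron separation and Mössbauer spectrum jointly. Until all three arrive, I won't name a topology.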